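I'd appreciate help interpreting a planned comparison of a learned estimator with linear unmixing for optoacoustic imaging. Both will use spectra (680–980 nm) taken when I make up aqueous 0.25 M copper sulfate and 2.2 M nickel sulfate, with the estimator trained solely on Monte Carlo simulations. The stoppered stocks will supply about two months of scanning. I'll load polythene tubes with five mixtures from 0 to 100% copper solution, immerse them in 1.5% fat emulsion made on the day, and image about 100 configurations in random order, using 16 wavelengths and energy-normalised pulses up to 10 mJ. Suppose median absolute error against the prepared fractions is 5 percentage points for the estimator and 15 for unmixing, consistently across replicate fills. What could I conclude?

I'll follow a metal ion from stock bottle to laser pulse. It spends weeks as hydrated copper(II) or nickel(II), in equilibrium with sulfate ion pairs. Could it drift away from its reference spectrum? Both oxidation states are stable in air, the mildly acidic solutions limit hydrolysis, and there is no organic dye to bleach. Stoppering limits evaporation, and even a 2% concentration change in one stock would shift the effective fraction by roughly half a percentage point. The nickel stock is concentrated enough that I'd avoid refrigerating it, but at room temperature I see nothing approaching a ten-point effect.

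Once loaded, the ion is separated from the emulsion by polythene. Each pulse excites it, and it sheds that energy as heat long before the next arrives, so it is measured in the same chemical state throughout. Its surroundings do matter in one respect: nickel-rich mixtures convert heat to pressure more efficiently than dilute ones. However, that scales all wavelengths in a tube essentially equally, so it cancels when fractions are estimated from spectral shape. The light reaching the ion has been coloured by the water, emulsion and overlying solution, which is the very distortion the estimator should correct.

I would conclude that the simulation-trained estimator transfers to these real phantoms and recovers copper fraction with about a third of the median error of linear unmixing, most plausibly by accounting for wavelength-dependent fluence. Stock ageing is not a credible explanation. Accuracy for blood oxygenation in living tissue would need its own validation.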